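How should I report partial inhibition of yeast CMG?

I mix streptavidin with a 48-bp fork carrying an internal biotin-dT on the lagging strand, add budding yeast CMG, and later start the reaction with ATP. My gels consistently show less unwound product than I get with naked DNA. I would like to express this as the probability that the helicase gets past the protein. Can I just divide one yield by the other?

Best answer: Taking that ratio is common, but it counts forks that never acquired a helicase as failures to pass. A protein already sitting on a short fork can cost you about half the product, probably by getting in the way of loading.

Change your mixing order. Give 50 nM CMG two hours at 37°C with 5 nM naked fork and 0.1 mM ATPγS. Only then saturate the biotin sites, using conditions established by gel shift. Finally, supply 2.5 mM ATP plus excess free biotin for 10 minutes at 30°C. Run your old order and an obstacle-free sample alongside. If late addition removes the inhibition, loading is the likely explanation, although you have not observed it directly.

I would also switch to traptavidin or a PEG4-linked biotin. Streptavidin stays on single strands but slips off ordinary biotin-dT in a duplex, so some helicases may meet nothing. Challenge your protein-bound fork with free biotin, omitting CMG but matching reaction time and temperature, and change the attachment if much of the shift disappears.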